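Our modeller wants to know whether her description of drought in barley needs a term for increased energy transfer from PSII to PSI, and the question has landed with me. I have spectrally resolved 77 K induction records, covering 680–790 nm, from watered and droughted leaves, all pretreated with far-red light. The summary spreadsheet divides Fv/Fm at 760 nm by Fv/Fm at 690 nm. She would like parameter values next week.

I should return to the full records, find each treatment's Fv/Fm minimum, and correct for direct PSII emission before sending any parameters. PSII's tail declines more slowly than the PSI band, so contamination bottoms out near 750 nm and then climbs. At 760 nm it can be a tenth to a fifth of Fm. If drought changes the relative brightness of the photosystems, the spreadsheet could invent a transfer effect or conceal one.

For each treatment, I'll extract Fm and R = Fv/Fm across 730–780 nm and fit by least squares:

R(λ) = RI + (R690 − RI)γ(λ), with γ(λ) = (a + bλ)/Fm(λ).

The unknowns are a, b and RI, which is PSI's own Fv/Fm. An acceptable fit follows the trough, with RI beneath it and the PSII share γ within 0 to R/R690. At the minimum, spillover is (R/R690 − γ)/(1 − γ).

These shares are only estimates, so I'll refit with slight curvature and vary each treatment's γ separately from 0 to 0.20. If that erases the difference, I'll tell her the case for a new term depends on the correction.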